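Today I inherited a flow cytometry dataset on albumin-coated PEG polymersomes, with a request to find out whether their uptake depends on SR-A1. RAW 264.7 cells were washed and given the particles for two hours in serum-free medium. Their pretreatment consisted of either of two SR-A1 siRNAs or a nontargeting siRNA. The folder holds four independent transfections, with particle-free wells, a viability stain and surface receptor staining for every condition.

Can I take a drop in fluorescence at face value? I would hesitate if the receptor had been blocked with saturating fucoidan. In serum-free RAW 264.7 cells, that reagent increases uptake of bare polymersomes, so its effect on coated ones has to be read against a measured bare-particle response. Here the receptor was lowered with siRNA, and the cells never met fucoidan. That source of enhancement is absent, and the nontargeting control already accounts for transfection. I can make the standard comparison.

First, I will gate on live single cells, using the same gates throughout, and check that viability is comparable across conditions.

Second, I will confirm from the surface staining that each targeting siRNA lowered SR-A1. Unchanged uptake would mean little if most of the receptor remained.

Third, I will take the median particle fluorescence of each sample and subtract the median of its matching particle-free well.

Fourth, within each transfection, I will calculate relative uptake = corrected fluorescence with SR-A1 siRNA / corrected fluorescence with nontargeting siRNA. I will keep the two targeting reagents separate, because agreement between them makes an off-target explanation less likely.

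Fifth, I will compare each knockdown with the control on log fluorescence, pairing by transfection and allowing for the two comparisons. The independent transfections are my replicates, however many cells the cytometer counted. I will plot every ratio and report confidence intervals.

If both siRNAs lower the receptor and reduce uptake, I will conclude that SR-A1 contributes to uptake of these coated particles. Any remaining signal could reflect residual receptor or other routes. If uptake holds steady despite good knockdown, I will report no detectable dependence under these conditions. The existing samples are enough to begin, so I will set the gates this afternoon.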